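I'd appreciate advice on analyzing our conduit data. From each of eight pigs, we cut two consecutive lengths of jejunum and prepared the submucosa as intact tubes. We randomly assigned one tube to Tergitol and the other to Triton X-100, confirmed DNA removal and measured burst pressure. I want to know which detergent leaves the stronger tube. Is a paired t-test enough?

The usual approach is to pair by pig, which fails when lengthwise cutting gives one detergent smooth submucosa and the other the neighboring wrinkled region. Your tubes retain the full circumference, so both detergents received both regions, and whole-tube strength is what you want to know. Go ahead with the paired test. Subtract Triton from Tergitol burst pressure for each pig, plot the eight differences to check for outliers, and report their mean ± 2.36 × SD/√8 as the 95% confidence interval. Your design needs no change.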